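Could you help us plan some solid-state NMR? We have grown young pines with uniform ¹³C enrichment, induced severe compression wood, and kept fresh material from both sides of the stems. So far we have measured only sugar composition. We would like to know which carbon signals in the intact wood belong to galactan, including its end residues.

Plan around cross-polarisation proton-driven spin diffusion with 30 ms mixing, which mainly connects carbons within a residue. Even fresh compression wood holds its galactan in a fairly immobile, disordered state, so the customary mobility filters and INADEQUATE separate it badly from cellulose.

Measure compression and opposite wood under identical conditions. Extract the galactose C4 slices at 78.5 ppm for 4-linked units and 69.5 ppm for end units. Match the spectra on cellulose at 89 ppm, then subtract opposite from compression slices. Assign the remaining peaks whose positions withstand changes in scaling.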